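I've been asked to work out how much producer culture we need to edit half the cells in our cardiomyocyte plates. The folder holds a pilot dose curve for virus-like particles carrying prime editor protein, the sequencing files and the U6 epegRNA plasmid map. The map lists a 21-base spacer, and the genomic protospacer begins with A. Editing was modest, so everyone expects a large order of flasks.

Before extrapolating, I should fix that spacer. Its extra base is a G added for transcription. With a short-lived particle dose and no fresh guide being made, that can cut editing roughly three- to fivefold at some targets, inflating my estimate. I'll build two 20-mers, one keeping the native A and one replacing it with G, and confirm that the vector adds nothing. Evidence is limited to a few targets, so I'll compare both with the original at matched, subsaturating particle doses. The winner's curve will set the culture volume.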